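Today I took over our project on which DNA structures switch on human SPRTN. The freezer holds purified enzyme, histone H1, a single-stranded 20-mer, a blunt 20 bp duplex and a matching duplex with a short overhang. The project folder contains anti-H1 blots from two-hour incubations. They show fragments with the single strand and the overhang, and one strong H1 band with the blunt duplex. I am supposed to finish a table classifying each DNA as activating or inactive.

Most people would quantify those blots and write "inactive" beside the blunt duplex. But short blunt duplexes mainly make SPRTN clip about 2 kDa from H1's C-terminus, and the remainder can pass for intact protein on a western.

I need to see that peptide. I will attach Cy5 to a cysteine at H1's extreme C-terminus, remove leftover dye and repeat the incubations. I will use Tris-Tricine gels, keep the front and image entire lanes before staining. Any product accumulating above my no-DNA and no-enzyme controls earns "activating", however tiny it is.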